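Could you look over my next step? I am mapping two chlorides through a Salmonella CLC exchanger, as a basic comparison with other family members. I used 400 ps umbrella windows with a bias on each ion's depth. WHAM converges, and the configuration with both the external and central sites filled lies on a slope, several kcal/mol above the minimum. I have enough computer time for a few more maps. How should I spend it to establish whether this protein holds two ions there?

Spend it on maps with the side-chain conformation controlled. Your slope might conceal a minimum, because a residue can bind chloride through its amide while its outward-facing side chain slowly switches that amide's geometry. WHAM can converge without that switch ever equilibrating.

Begin with your saved frames, tracing every lining residue's torsions in each window. The leading suspect is χ1 of the phenylalanine equivalent to F357 in CLC-ec1, although evidence across homologs is thin.

If it jumps rarely or tracks occupancy, run the whole grid once for each basin, probably near −160° and −70°. Keep one dihedral restraint throughout each grid, only as firm as needed to block jumps, and unbias the grids independently. Compare their shapes, since their zeros are arbitrary.

Next, hold the pore empty, with either single ion, and with both, and umbrella-sample χ1 in each case. Try 10° steps at 20 kcal/mol/rad², starting from both basins and extending until they agree.

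If one rotamer gives a two-ion well, and two bound ions favor that same rotamer, you have consistent support for double occupancy.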